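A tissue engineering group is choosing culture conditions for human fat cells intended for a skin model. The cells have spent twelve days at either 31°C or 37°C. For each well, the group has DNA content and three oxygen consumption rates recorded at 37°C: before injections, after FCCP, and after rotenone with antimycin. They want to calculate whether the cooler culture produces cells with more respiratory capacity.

Each reading combines mitochondrial respiration with a background, N, that survives rotenone and antimycin. With initial rate I, peak FCCP rate P and DNA content D, basal respiration is B = (I − N)/D, the maximum is M = (P − N)/D, and reserve is M − B.

Culture temperature, c, shapes the machinery that cells build, while assay temperature, a, affects how fast it runs. The observed gain is therefore a function of a. Writing the maximum as M(c, a) gives:

G(a) = M(31, a) − M(37, a).

The existing data supply only G(37), and a zero there does not force G(31) to be zero. In cool-adapted mouse adipocytes, G(31) can be positive while G(37) vanishes, although B is about 2.5 times the control value at both temperatures. Subtracting a larger B from an equal M then yields a smaller reserve despite a real gain in capacity.

It follows that the group must measure both cultures at both temperatures, calculate each G, and test the interaction, G(31) − G(37). A gain confined to 31°C indicates masking. The evidence comes from mouse cells in one laboratory, so this test must decide whether human cells behave similarly.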